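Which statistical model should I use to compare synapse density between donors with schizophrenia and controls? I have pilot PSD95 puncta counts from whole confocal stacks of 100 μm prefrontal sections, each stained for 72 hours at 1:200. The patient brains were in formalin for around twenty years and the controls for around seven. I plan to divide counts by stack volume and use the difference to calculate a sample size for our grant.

Plot counts against depth before modeling. One incubation can leave long-fixed sections unlabeled inside, so storage time could masquerade as synapse loss. If counts dip centrally, stain adjacent sections, first reducing autofluorescence with 18–24 hours of ultraviolet light. Use three 72-hour rounds of freshly diluted primary, still at 1:200, then two two-hour rounds of fresh secondary. This often restores the interior without retrieval or clearing. Evidence is mainly qualitative, so verify even labeling in both groups. Then calculate sample size from the new per-donor densities, and match groups on fixation time.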